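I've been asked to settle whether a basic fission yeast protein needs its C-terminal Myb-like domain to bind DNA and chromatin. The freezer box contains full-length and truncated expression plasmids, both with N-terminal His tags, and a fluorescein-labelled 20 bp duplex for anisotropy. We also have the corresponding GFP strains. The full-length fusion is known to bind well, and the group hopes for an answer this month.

Ordinarily I would titrate the two fusions against that duplex and attribute any difference to the domain. The flaw is that an identical tag needn't have an identical effect. If it covers a secondary DNA contact, the intact protein may cope while the truncation fails. Knowing that the full-length fusion works doesn't help me there.

Here is my order of work, with steps 2 and 3 mattering most.

1. I'll predict DNA-binding residues along the entire chain, ends included, and position tags away from likely patches.
2. I'll make both proteins with cleavable tags, save some fusion, and cut the rest. Then I'll separate out the tag, protease and anything uncut. If cutting proves impractical, I'll build both proteins tagged at each end in turn.
3. I'll run replicate titrations against about 1 nM labelled duplexes of 20, 40 and 60 bp, keeping buffer and GC content alike. Longer DNA accommodates multiple contacts and helps expose dye interference. Length alone could reverse my answer.
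4. I'll compute R = KD(truncated)/KD(full-length) for each condition, then divide tagged R by untagged R. A departure from one beyond replicate error means the tag changes the deletion's effect.
5. For chromatin, I'll compare both proteins with GFP at either end, or use untagged strains and an antibody recognizing both. Similar expression, size and localization won't rule out interference.
6. I'll check oligomeric state, perhaps by SEC-MALS, because the deletion might also break a dimer.

I'll use "required" only if binding vanishes whatever the tagging and length, and "contributes" if it just weakens. Untagged results win disagreements, and if they already confirm the tagged ones, I can skip further tag controls. Should I manage just one arrangement, I'll limit the claim to that fusion and acknowledge possible interference. The evidence for this artefact is narrow and the obstruction mechanism is inferred, so I shouldn't presume my protein suffers from it. Step 4 will tell me.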